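Why might a culture lack the very mutant that it was meant to contain?

Researchers who delete the ion-regulating enzyme WNK1 from immortalized mouse macrophages tend to recover only clones with a working copy. Cells that lose both copies probably leak ions and trigger an inflammatory death pathway while the clones are being grown.

Hamster cells unable to make certain surface sugars serve as negative controls in binding tests. Yet even a young stock can harbour sugar-producing cells, of unknown origin, which take over within weeks and make the control bind like its parent.

In both, growth separates the intended cell from the measurement, and whichever type fares best gets measured.

Exercise

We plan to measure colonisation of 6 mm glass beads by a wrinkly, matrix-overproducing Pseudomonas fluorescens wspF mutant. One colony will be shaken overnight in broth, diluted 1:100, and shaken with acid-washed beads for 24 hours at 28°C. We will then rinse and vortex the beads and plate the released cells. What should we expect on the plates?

Solution

Here too, a disadvantaged type must multiply before anyone examines it, which lets fitter relatives gain. Wrinkly cells correspond to the vanishing macrophage mutants, and smooth variants, probably suppressors spared the expense of matrix, to the hamster cells that take over. Calling every colony wrinkly would exaggerate the mutant's colonisation.

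On polystyrene, this brief schedule can leave 20–40% of colonies smooth, so attachment does not ensure purity. The figure rests on limited evidence, and glass may differ, but suspect a sizeable smooth minority. Start three cultures from separate wrinkly colonies, disperse clumps, and plate both inoculum and bead harvest. Report each sample's smooth fraction alongside its wrinkly and total counts.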